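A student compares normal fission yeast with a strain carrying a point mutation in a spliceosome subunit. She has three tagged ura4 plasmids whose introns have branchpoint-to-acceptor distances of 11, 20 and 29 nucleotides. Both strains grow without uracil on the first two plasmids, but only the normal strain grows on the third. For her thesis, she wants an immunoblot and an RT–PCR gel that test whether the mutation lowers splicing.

**1. Which plasmid is most promising for the blot, and why?**

The 20-nucleotide plasmid is the best candidate. Both strains can exceed the small amount of Ura4 needed for growth while making very different amounts. The 29-nucleotide plasmid suits plates, but may yield barely detectable product even in normal cells.

**2. How should she settle the choice?**

She should assay all three plasmids in both strains, then feature the one whose product is comfortably visible in normal cells and clearly diminished in the mutant. Showing all three links bands to growth. Plates containing 5-fluoroorotic acid may also separate strains that both grow without uracil.

**3. Suppose the 11-nucleotide control gives strong bands, but neither strain shows spliced product at 29. What follows?**

That comparison is below detection, so it neither shows equal splicing nor contradicts the plates. She should use a stronger reporter, or try quantitative RT–PCR with a validated exon-junction primer. Given near-perfect efficiency, abundance relative to another transcript from that plasmid is 2^(reference Ct − spliced Ct).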